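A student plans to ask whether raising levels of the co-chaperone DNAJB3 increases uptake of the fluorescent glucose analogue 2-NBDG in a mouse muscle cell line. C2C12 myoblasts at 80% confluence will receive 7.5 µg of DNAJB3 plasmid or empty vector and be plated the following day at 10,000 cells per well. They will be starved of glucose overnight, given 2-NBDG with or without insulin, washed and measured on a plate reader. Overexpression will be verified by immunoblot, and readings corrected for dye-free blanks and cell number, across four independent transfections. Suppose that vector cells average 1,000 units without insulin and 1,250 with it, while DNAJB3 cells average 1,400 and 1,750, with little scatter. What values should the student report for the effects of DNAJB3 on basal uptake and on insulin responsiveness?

I'll separate the baseline from the response to insulin first. Without insulin, 1,400 against 1,000 is a 1.4-fold increase. With insulin, 1,750 against 1,250 is also 1.4-fold. Within each group, insulin multiplies uptake by 1.25, so DNAJB3 appears to scale both readings by the same factor. The absolute insulin increment grows from 250 to 350 units, but that is exactly what proportional scaling predicts.

I wonder whether myoblasts are a misleading model, since they have less GLUT4 than myotubes and may differ in endogenous DNAJB3. That would undermine this comparison if they had no measurable insulin response, or if the plasmid failed to raise the protein. But the controls show a consistent 25% response, a plausible size for these cells, and overexpression will be checked by blot. Both groups start in the same state, and the question concerns this cell line. Differentiation therefore limits extrapolation to mature muscle without changing these values.

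I also have to consider what the dye represents. 2-NBDG can enter cells by routes other than glucose transporters, and that share can be substantial. This would matter for a claim about GLUT4 or glucose transport itself, which would need something like a 2-deoxyglucose assay with a transporter inhibitor. The student's stated endpoint is 2-NBDG uptake, however, and the corrections already address autofluorescence and cell number.

I'd report that DNAJB3 overexpression raises basal 2-NBDG uptake in C2C12 myoblasts by 40%, while fold responsiveness to insulin is unchanged at 1.25 in both groups, giving a ratio of responses of 1.0. I'd include the 40% higher uptake with insulin and the increments of 250 and 350 units, with confidence intervals from the four transfections, without describing them as improved insulin sensitivity.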